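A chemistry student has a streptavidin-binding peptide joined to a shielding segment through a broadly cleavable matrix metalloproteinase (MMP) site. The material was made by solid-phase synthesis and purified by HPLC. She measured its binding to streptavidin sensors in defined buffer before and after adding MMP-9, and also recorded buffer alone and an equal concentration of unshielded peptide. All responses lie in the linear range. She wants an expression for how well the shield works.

The usual approach attributes all undigested signal to imperfect shielding. Its flaw is that any molecules cut beforehand also contribute.

Let B be the blank response, U the unshielded response, f the fraction already cut, and m the relative activity of an intact molecule. If cut molecules are fully active, the undigested response is S = B + (U − B)[f + (1 − f)m]. Rearranging gives (S − B)/(U − B) = f + (1 − f)m.

For constructs expressed in HEK-293T, f can approach one, because those cells express MMP-2, -11, -15, -16 and -17. Marimastat only reduces f, while removing all five genes can bring it near zero. Reports vary, so users of cell-made material should check for cleavage by blotting undigested samples.

This peptide was synthesized, purified and tested without meeting a cell. Host cleavage contributes nothing, and setting f to zero gives m = (S − B)/(U − B). The ordinary calculation is right. She should report shielding efficiency as 1 − m and confirm that digestion brings the response close to U.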